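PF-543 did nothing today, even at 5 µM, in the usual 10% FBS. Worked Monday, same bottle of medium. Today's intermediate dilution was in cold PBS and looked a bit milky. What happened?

Most likely the PF-543 precipitated in the cold PBS, so your cells got far less than 5 µM. It's lipophilic and poorly soluble in neutral buffer, particularly as the free base, and an intermediate is much more concentrated than the final dose. The milkiness was probably drug coming out of solution, and it won't reliably redissolve in the well. Serum binding is an unlikely explanation, since the same medium worked on Monday.

Discard that dilution and skip the PBS next time. Bring the DMSO stock to room temperature, vortex it and check that it's clear. Make any intermediates in DMSO, then dilute 1:1,000 straight into complete medium at 37 °C, mixing immediately. For 5 µM, that's 5 µL of 5 mM into 5 mL, with 0.1% DMSO as the vehicle control. If you need to add drug to wells that already contain cells, make a 2x solution in warm complete medium and add an equal volume.

For a quick check, spin the milky dilution at top speed for five minutes if you still have it. A pellet supports precipitation, provided the same PBS with DMSO alone stays clear. You may also see specks or crystals in today's wells under the microscope.

If a clear, freshly made dilution still does nothing, suspect the stock next, because DMSO absorbs water with repeated opening and the drug can drop out in the tube. Warm it briefly to 37 °C and sonicate, then compare it with a fresh aliquot or newly dissolved powder. If both fail, look at the cells and readout, especially density and passage compared with Monday. Cellular S1P is the most direct test, since PF-543 can inhibit SphK1 without affecting viability.

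Record today's run as a dosing failure, and include Monday's working concentration in the repeat as your positive control.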